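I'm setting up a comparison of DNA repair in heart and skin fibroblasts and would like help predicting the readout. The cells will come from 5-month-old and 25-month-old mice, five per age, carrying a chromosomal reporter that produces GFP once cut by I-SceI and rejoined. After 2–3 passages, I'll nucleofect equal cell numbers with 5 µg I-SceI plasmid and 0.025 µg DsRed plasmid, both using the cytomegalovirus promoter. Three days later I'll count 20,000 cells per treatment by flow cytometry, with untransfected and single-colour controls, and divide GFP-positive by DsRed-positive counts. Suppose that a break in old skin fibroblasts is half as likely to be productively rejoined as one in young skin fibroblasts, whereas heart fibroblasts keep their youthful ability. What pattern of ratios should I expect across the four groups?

A green cell must have received plasmid, expressed I-SceI, had its reporter cut and rejoined it productively. A red cell needs only to have received and expressed plasmid. The ratio therefore tracks productive repair, provided that cutting per red cell is comparable between ages. Without productive rejoining, red cells would still appear, but green counts would stay at background.

The main alternative explanation is that old cells make less I-SceI and suffer fewer breaks. However, both plasmids enter in the same nucleofection and use the same promoter, so poorer delivery or weaker promoter activity would reduce red counts as well. The 200-fold smaller DsRed dose helps keep that count sensitive to such losses, while the abundant nuclease plasmid should make cutting comparatively tolerant of them. To mimic the proposed effect, cutting would have to halve relative to DsRed detection specifically in old skin cells. Nothing here suggests such a selective loss, and similar red frequencies and intensities across ages would make it less likely still.

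Old fibroblasts can also be more autofluorescent, which could add false positives or obscure dim cells. Reporter GFP is normally well separated from this background, and gates set with each group's untransfected and single-colour controls should leave an error much smaller than twofold.

The expected pattern is an old skin ratio about half the young skin ratio, with young and old heart ratios about equal. If young skin gives S and young heart gives H, the four values should be approximately S for young skin, 0.5S for old skin, H for young heart and H for old heart. S and H need not match, since the tissues may differ in baseline repair and expression. The ratios are relative measures rather than absolute repair probabilities, so the informative comparison is old divided by young within each tissue.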